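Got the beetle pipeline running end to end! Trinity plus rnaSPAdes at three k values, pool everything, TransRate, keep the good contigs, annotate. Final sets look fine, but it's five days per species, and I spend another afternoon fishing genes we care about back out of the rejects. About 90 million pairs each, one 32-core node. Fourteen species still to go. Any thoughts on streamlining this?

I'd normalise the reads, run fewer assemblies and replace the TransRate cutoff with selection by coding sequence. Check your log timestamps first, though Trinity is probably the main cost.

1. Trim with fastp and normalise once to about 50-fold coverage for Trinity. Recent versions already normalise, but to 200-fold. Keep the full reads for quantification, and run on local SSD if possible, because Trinity's many small files are slow on network storage.

2. Run rnaSPAdes once with its automatic k values, since it already combines two in one run.

3. Reduce the pool with EvidentialGene's tr2aacds. Near-identical contigs compete for reads and depress each other's TransRate scores, which, along with low expression, probably explains your rejected genes. Keep the primary and alternate sets, and save noncoding transcripts separately if they matter.

4. Automate any remaining rescue by searching the pool against your genes of interest with DIAMOND at an E-value of 1e-10, retaining the best contig per target.

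5. Annotate only the primary proteins and rescued genes, using DIAMOND or eggNOG-mapper.

Try this on a finished species, comparing BUSCO completeness, mapping rate and recovery of your target genes. Evaluate the rnaSPAdes assembly alone too. If it recovers your genes and comes within a point or two on BUSCO, drop Trinity for the remaining fourteen.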